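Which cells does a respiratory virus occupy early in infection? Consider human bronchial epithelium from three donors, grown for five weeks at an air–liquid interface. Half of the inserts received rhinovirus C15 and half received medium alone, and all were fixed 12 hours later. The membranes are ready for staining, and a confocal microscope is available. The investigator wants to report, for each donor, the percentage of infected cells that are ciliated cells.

Identify these cells by the ciliated-lineage transcription factor FOXJ1. By 12 hours, an infected ciliated cell can lose its apical acetylated α-tubulin while keeping FOXJ1, so counting tufts places it in the wrong class. Sharper imaging cannot help, because the tubulin has dispersed through the cell. A normal Western blot is no reassurance, since the total changes little. The receptor CDHR3 also declines and is a poor substitute.

1. Stain for dsRNA with J2 (IgG2a, 1:1000) and for FOXJ1 with 2A5 (IgG1, 1:200). Both are mouse antibodies and need isotype-specific secondaries. Include a nuclear stain, and apply directly conjugated anti-acetylated tubulin last.
2. Set the FOXJ1 threshold by comparing tufted and untufted cells in each donor's mock cultures.
3. Acquire full-depth stacks at steps of 1 µm or less. Trace each dsRNA signal to its own nucleus in orthogonal views. Most signals are perinuclear, but some form a peripheral ring with the nucleus displaced apically.
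4. Call every FOXJ1-positive cell ciliated. Separately, record its tubulin as apical, dispersed or absent.
5. Call cells with neither FOXJ1 nor a tuft non-ciliated. Count clearly tufted, FOXJ1-negative cells as ciliated, but flag them. List untraceable cells apart.
6. For each donor, divide ciliated infected cells by all scorable infected cells. Repeat using tufts alone to see how much that criterion misses.

Immature cells also express FOXJ1, so compare the share of FOXJ1-positive cells lacking tufts among infected cells, uninfected neighbors and mocks. An excess among infected cells, especially with dispersed tubulin, favors damage. Many flagged cells would cast doubt on FOXJ1 stability.

Make these checks in your own cultures, because results from other laboratories are mixed. The evidence covers one genotype and few donors, mainly at 12 hours, and does not establish the size of the bias. Lost staining does not prove that cilia were shed, and detached cells escape both counts.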